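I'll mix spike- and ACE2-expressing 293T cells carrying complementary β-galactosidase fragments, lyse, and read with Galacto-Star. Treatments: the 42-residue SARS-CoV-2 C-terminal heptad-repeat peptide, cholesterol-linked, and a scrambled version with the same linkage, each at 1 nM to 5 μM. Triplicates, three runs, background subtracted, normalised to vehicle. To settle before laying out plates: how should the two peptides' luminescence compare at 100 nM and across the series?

Let's start with what makes the light. Spike engages ACE2, the cells fuse, and the two β-galactosidase fragments meet to form active enzyme. Fusion requires spike's C-terminal heptad repeat to fold back onto the N-terminal one. Our peptide occupies that binding groove, and cholesterol concentrates it in the membrane where the intermediate forms. Scrambling keeps the composition and anchor but destroys the helical binding face.

Could we get light without fusion? Fragments from unfused cells share a lysate and might complement there. To hide inhibition, that would have to rival the signal from enzyme assembled over hours inside syncytia. Lysis dilutes the fragments enormously, so with a prompt, consistently timed read we expect a small floor. Mixing both fragment-bearing populations without spike gives us the appropriate background to subtract.

Could we lose light without specific inhibition? Cholesterol-linked peptides can aggregate or disturb membranes at micromolar concentrations, so the top dose might depress either curve. That is unlikely at 100 nM, fiftyfold lower, and the matched scramble should reveal most such effects. We would only need to investigate viability if its signal fell appreciably.

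So at 100 nM we expect the heptad-repeat peptide to give far less luminescence, roughly 10 to 20% of vehicle or below, while the scramble stays near 100%. Across the series, the active peptide should give a falling sigmoid, with little or modest inhibition at 1 nM, a midpoint of roughly ten to a few tens of nanomolar, and near-background signal from several hundred nanomolar upwards. The exact midpoint will depend on spike expression and fusion time. The scramble should remain essentially flat, perhaps dipping at 5 μM. We can lay out the plates as planned, using about threefold steps, constant vehicle and peptide present when the cells are mixed.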